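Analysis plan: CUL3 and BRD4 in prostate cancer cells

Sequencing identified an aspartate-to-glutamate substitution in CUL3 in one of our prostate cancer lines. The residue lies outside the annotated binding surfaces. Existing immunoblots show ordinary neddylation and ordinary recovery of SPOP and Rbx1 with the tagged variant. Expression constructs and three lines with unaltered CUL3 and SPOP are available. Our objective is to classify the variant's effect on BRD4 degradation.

Classification will await two further tests, because a conservatively altered cullin can assemble correctly while its adaptor binds substrate poorly. That possibility rests on limited evidence and will be checked directly.

First, we will immunoprecipitate SPOP from cells given vector, wild type or variant, with expression matched and BRD4 inputs equalized by brief proteasome inhibition. The endpoint is BRD4 recovered per SPOP recovered.

Second, we will knock down CUL3 and SPOP individually in all four lines and verify depletion. A neutral call requires preserved binding and a BRD4 rise in the carrier resembling that in controls.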